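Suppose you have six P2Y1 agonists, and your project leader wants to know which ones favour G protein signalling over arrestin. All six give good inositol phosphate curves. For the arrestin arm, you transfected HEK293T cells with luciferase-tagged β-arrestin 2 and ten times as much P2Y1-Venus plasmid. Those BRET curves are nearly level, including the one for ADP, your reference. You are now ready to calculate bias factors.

Before you call anything biased, ask why even the natural agonist does nothing. P2Y1 is active without ligand. Express enough of it, and it recruits the arrestin before you pick up your pipette. A bias factor built on those curves would mostly describe your transfection.

So rebuild the arrestin arm with much less receptor. Fix arrestin plasmid at, say, 100 ng per well of a six-well plate, and step receptor from 1,000 ng down to 1 ng in roughly threefold dilutions, topping up with empty vector. Why so far? Because a short series may never leave the plateau.

At each step, read acceptor over donor emission after 15 minutes with vehicle, 10 µM ADP or 10 µM MRS2500, an inverse agonist. Subtract the vehicle ratio from each drug ratio. Watch the two responses trade places: as receptor falls, the MRS2500 drop fades and the ADP rise emerges. Take the level with the largest reproducible rise, rerun all six compounds there, and only then calculate bias.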